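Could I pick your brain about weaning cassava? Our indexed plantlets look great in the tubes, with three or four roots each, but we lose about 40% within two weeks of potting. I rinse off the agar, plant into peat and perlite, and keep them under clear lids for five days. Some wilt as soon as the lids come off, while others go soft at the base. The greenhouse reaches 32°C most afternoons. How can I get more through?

You probably have two problems, with the heat worsening both. Wilting at lid removal means the humidity is dropping before the leaves can control water loss, while soft bases suggest rot in a wet mix. I'd start with a slower wean somewhere cooler, keeping the air humid and the mix only just moist.

Leave the lids closed for about a week, then open them a little further each day over another two weeks. Remove them once there's a new leaf, starting in the evening, and go back a step if plants flag. A clear lid in sunshine can push a 32°C afternoon past 40°C, so put a thermometer under one. Ideally, spend the first fortnight indoors under lights at 25 to 28°C. Otherwise, use 60 to 70% shade on your coolest bench.

For the rot, use clean individual pots and fresh or pasteurised mix with at least half perlite. Water once, drain thoroughly, and never leave pots standing in water. Cassava roots are brittle and wounds let rot in, so float the agar off in lukewarm water and plant without burying extra stem or pressing down hard. Potting when the roots are only 2 to 3 cm long helps too. Wait about two weeks before feeding at quarter strength.

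Tip out a few casualties to see which problem dominates. White roots and a firm stem indicate water stress, whereas brown, mushy roots or a water-soaked collar indicate rot, which can also cause wilting. If rot persists in the drier mix, have a sample diagnosed before choosing a drench, since Pythium and Fusarium need different products.

Next batch, compare 20 plants indoors with 20 under greenhouse shade, keeping backup cultures of each line and excluding whiteflies to protect their health status. If wilting continues, loosen the tube caps for three to five days before potting, then enclose each pot in its own clear bag and snip it open gradually. That also stops rot spreading between plants.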